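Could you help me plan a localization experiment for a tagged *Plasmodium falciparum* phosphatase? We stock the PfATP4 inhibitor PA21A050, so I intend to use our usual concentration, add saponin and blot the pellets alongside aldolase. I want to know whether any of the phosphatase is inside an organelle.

Aldolase loss alone could mislead you. With KAE609, a cytosolic enzyme can partly remain at 100 nM yet leave entirely at 1 µM, while organellar signals persist. PA21A050 may behave similarly, so titrate it beside 0, 100 nM and 1 µM KAE609 for 2 h.

Use synchronized 30–34 h trophozoites in normal-sodium medium, and confirm that your saponin lot gives drug-dependent aldolase release. If aldolase stays, recheck stage and lot before increasing either drug. Make your call from 1 µM KAE609, and image any retained phosphatase with organelle markers.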